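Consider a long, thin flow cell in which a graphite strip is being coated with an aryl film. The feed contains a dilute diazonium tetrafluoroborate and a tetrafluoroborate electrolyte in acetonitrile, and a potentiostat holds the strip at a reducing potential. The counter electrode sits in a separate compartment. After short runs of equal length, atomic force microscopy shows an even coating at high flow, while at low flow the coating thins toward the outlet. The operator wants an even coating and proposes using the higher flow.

The proposal is sound. Downstream thinning needs a special interpretation when a byproduct destroys the species that builds the film. This can happen when iodide reduces a diazonium salt. The resulting iodine traps aryl radicals, and because it accumulates during long residence, thickness can peak at an intermediate flow.

In this cell, the electrode supplies the electrons and the feed contains no iodide. No iodine forms, so there is no reason to search for a maximum caused by iodine trapping. The ordinary reading applies: the upstream graphite consumes diazonium, and slow flow replenishes it poorly farther along.

Use the higher flow, keep potential and feed concentration fixed, and adjust thickness through electrolysis time. Expect growth to slow as the film hinders electron transfer. To verify the coating, scratch down to bare graphite near the inlet, middle and outlet, and measure each step with settings that resolve 1 nm. If reagent use matters, choose the lowest flow at which those heights agree within the required tolerance.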